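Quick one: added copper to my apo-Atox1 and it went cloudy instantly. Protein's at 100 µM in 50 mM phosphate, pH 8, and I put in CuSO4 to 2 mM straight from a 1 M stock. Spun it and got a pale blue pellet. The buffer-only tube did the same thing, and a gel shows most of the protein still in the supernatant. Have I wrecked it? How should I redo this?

Probably not. The pellet is copper phosphate or hydroxide, as your blank shows. However, Atox1 binds Cu(I), and excess Cu(II) has probably oxidised its cysteines.

To rescue the supernatant, add 5 mM EDTA and desalt, then reduce with 5 mM DTT for an hour. Desalt into degassed 50 mM MOPS, 150 mM NaCl, pH 7.2, and check with Ellman's reagent, expecting about three thiols per human monomer. If it stays low, use fresh protein.

To reload, work anaerobically if possible and slowly mix in 0.9 to 1 equivalent of Cu(I), using 10 mM tetrakis(acetonitrile)copper(I) hexafluorophosphate in acetonitrile. Alternatively, premix dilute CuSO4 with a tenfold excess of glutathione, if your experiment tolerates traces of it. Desalt once more and use it that day.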